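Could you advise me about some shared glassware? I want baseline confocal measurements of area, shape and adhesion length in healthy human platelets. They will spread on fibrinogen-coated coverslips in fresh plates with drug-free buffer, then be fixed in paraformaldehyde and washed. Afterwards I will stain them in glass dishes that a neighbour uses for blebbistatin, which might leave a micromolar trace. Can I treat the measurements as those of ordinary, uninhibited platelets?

Yes, you can. Low-dose blebbistatin is a concern when it reaches living platelets. In human platelets spreading on fibrinogen, it loosens actin bundles and vinculin clusters and dims myosin clusters, even though confocal shape looks normal. In that situation, you need super-resolution measurements of packing before calling the cytoskeleton intact.

Your cells will meet those dishes only after fixation. By then their proteins are chemically crosslinked in place, and the cells are neither contracting nor recruiting proteins to bundles and adhesions. A myosin inhibitor has no active process left to alter, whether its effect in living cells comes from weaker pulling and crosslinking or from reduced recruitment. The structure you image will be the one formed in drug-free buffer.

Follow your normal protocol. Permeabilize, stain actin and vinculin, and acquire confocal images at consistent settings. Segment the cells for area and shape, measure adhesion lengths and summarize the values by donor. Enter them as your uninhibited baseline.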